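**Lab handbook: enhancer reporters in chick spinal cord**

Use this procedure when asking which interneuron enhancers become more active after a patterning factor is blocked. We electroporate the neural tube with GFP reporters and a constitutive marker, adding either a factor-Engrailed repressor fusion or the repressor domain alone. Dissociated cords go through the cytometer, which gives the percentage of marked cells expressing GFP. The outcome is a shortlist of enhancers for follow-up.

1. **Choose a reference enhancer from an unrelated spinal cell type.** This step matters most. A repressor fusion can raise unrelated reporters about two- to fourfold, so merely beating the repressor-only control overcalls upregulation. Reject any reference whose activity or cell type the factor specifically controls.
2. **Put it in the candidates' backbone and confirm countable signal at harvest.** A silent reference measures nothing. Use several if possible, because enhancers do not all rise equally.
3. **Add an enhancerless reporter and known induced and repressed reporters.** The first measures leakiness, but can stay dark despite a broad rise. The others should move in opposite directions, confirming that the blockade works.
4. **Electroporate every reporter with each effector separately.** Always include the marker, which identifies the cells to count. Use about four biological replicates in each of two independent experiments to check reproducibility.
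5. **Calculate each reporter's fold change.** F is the mean percentage positive with the fusion divided by that with the repressor alone. Inspect the raw percentages, since high baselines cap F and near-zero ones destabilize it.
6. **Calculate S = F(candidate) / F(reference).** Shortlist only candidates that rise significantly with S clearly above 1 in both experiments. One suitable test is a reporter-by-effector interaction on log percentages, requiring the multiplicity-adjusted confidence interval for S to lie above 1.
7. **Record reference-sized increases as indistinguishable from background.** A small p-value does not make them specific, although modest real responses may hide there.
8. **Check cell identity with a second-color reporter for the induced type.** Overlap confirms where the enhancer works, but cannot establish specific induction.

The two- to fourfold range comes from a single fusion, tissue and reference, so always measure our own background. Exceeding it does not prove direct regulation.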